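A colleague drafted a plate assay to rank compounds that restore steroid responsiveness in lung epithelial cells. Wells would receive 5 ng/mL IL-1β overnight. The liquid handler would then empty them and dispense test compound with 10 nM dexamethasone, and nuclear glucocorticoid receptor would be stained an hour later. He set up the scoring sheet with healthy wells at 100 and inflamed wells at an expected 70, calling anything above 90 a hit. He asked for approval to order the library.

Review: As drafted, inactive compounds could pass as hits. Emptying the wells removes IL-1β, and the dispensed solution does not replace it. Expect those wells to sit near 100 without any drug. The assumed 70 belongs to overnight exposure that continues through the steroid challenge. Although this inhibition needs prior exposure, it appears to need ongoing signaling too.

Put 5 ng/mL IL-1β in the challenge solution for the inflamed wells. Keep the overnight step, since cytokine given only with the steroid is also unlikely to open an assay window.

Before ordering, run pilot plates with cytokine before the challenge, during it, in both phases and in neither, all with the same liquid handling. The expected window comes from a single cell line and needs confirming here. Include IL-1 receptor antagonist at 1 µg/mL alongside the cytokine as a reversal control.

Then calculate percent rescue as 100 × (compound well − continuous-cytokine control) / (steroid-only control − continuous-cytokine control), using controls measured on each plate. Approve the purchase once that denominator is reliably larger than the noise.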